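A strong signal for total F protein might suggest that refrigerated respiratory syncytial virus antigen is still native. Yet F spontaneously refolds, and within days most of its original shape can be gone, although an antibody recognising both shapes still binds. The antigen must be used promptly or fixed while fresh.

Sparse Golgi-Cox staining can similarly suggest that a brain had few neurons. During the weeks of soaking in metal salts, unfixed, thawed tissue digests itself if warm, probably before the stain arrives. Staining in ice water preserves far more cells. In both cases, the specimen goes on changing after preparation, and the result depends on how far it gets.

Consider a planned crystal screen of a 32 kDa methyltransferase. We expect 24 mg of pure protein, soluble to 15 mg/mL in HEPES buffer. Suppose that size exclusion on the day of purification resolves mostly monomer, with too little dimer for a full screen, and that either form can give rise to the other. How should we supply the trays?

This protein is also unsettled. Its oligomeric state corresponds to the shape of F, and a total protein reading conceals the change just as the indiscriminate antibody does. An early chromatogram may understate the obtainable dimer, so screening only monomer could forfeit the crystals. The remedy differs, though, because this change is reversible, continues in the cold and can be useful.

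A few days at 4 °C can turn a minor dimer into the major peak. Hold 10 mg at several mg/mL, and fractionate and screen the remainder. Inject equal samples of the reserve daily for at least three days. When the dimer fraction levels off, separate again, excluding the valley. Keep the pools apart and screen both immediately at matching concentration, since crystals may come from just one, and only before it re-equilibrates.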